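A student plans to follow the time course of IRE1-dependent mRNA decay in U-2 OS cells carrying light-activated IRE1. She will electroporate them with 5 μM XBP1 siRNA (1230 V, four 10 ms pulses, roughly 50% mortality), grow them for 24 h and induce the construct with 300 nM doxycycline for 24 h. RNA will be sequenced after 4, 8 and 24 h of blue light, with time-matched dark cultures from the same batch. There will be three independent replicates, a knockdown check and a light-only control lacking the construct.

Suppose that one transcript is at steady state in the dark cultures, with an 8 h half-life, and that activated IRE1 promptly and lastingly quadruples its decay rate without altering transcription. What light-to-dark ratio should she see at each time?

Sequencing measures a transcript's share of the library, which reflects the balance of synthesis and decay. Quadrupling decay shortens the half-life from 8 h to 2 h and lowers the eventual steady state to one quarter. The approach to that level follows the new half-life, so the light-to-dark ratio is 0.25 + 0.75 × 2^(−t/2), with t in hours.

Electroporation harsh enough to kill half the cells, or the siRNA itself, could cause stress and alter XBP1 splicing. However, illumination begins 48 h later, when acute stress should largely have subsided, and both arms share the treatment. To distort the ratio, residual stress would have to change the response to light substantially, which is unlikely and is excluded for this transcript by the stated kinetics. A non-targeting siRNA would matter for attributing effects to XBP1 loss, but this comparison does not require one.

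Blue light could also lower transcripts independently of IRE1, which the construct-free control would reveal. Widespread decay could mask a decline by shrinking the library total, but IRE1 targets are usually a modest share of mRNA, and normalising to unaffected genes handles this. Without IRE1-driven decay, the ratio should remain near 1.

She should therefore see ratios of about 0.44 at 4 h, 0.30 at 8 h and 0.25 at 24 h. Most of the fall occurs before the first sample, and the plateau reflects continuing transcription balanced against fourfold faster decay.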